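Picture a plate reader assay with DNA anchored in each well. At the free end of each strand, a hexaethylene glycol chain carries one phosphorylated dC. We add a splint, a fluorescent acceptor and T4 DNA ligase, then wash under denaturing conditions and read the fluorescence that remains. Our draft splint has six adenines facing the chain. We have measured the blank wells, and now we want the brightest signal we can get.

Think of that chain as a leash that usually reaches 19 ångströms. Six stacked adenines hold the junction about 29 ångströms away, so their tidy stacking costs you signal. The unpaired bases must fit the leash or loop aside. Use two thymidines, because two bases span almost exactly the right distance. If you need six, make them all thymidines, which can loop out, and expect tens of times more ligation than with adenines. We infer this from yields and geometry, so compare one, two and three thymidines in your own wells.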